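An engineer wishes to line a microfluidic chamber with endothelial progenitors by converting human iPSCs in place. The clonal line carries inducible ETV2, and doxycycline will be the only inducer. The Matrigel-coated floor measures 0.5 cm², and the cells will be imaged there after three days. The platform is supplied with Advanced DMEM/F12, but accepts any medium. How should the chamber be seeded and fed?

A default medium was selected for someone else's purpose, and the cells now have to change fate in it with no later chance of purification. In such cases its ingredients help to decide the final population, both as signals and perhaps by supporting cells that would otherwise disappear.

In ordinary wells, ETV2 alone gives only about 30% CD31+CD144+ cells in medium based on Advanced DMEM/F12. It contains insulin, which lowers purity when added to plain medium and may be partly responsible. A chamber differs in volume and flow, so the same outcome is only a suspicion. If it holds, the floor could be fully covered yet largely non-endothelial, and the device might take the blame.

Start from what works in wells, where nearly confluent cells in plain, insulin-free DMEM/F12 exceed 95% in three days. They show no net growth, so they cannot be relied on to fill gaps. Seed about 200,000 per cm², or 100,000 in this chamber, in mTeSR with 10 µM Y-27632. After 24 hours, flush both chamber and tubing, and supply plain DMEM/F12 with 1 µg/mL doxycycline, renewing it at least daily. Run a second chamber in the supplied medium, and stain both at 72 hours for purity and coverage. If the behaviour carries over, the plain medium should give the purer lining.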